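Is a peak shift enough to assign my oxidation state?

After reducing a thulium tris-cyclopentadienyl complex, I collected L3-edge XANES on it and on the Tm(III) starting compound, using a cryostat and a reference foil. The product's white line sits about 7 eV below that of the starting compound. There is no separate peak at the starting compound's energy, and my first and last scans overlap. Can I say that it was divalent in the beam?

Yes, you can report it as predominantly divalent. Peak position is weak evidence when reduction gives a 4fⁿ5d¹ ion, as in the erbium or holmium analogues, because the shift is then 1 eV or less. In those cases you would check that the precursor's second-derivative minimum, 2–3 eV below its white line, had disappeared. Thulium instead becomes 4f¹³5d⁰, which keeps that feature and produces the large shift you saw. Any substantial Tm(III) would give a peak 7–8 eV above your product's white line, and you have already checked for that.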